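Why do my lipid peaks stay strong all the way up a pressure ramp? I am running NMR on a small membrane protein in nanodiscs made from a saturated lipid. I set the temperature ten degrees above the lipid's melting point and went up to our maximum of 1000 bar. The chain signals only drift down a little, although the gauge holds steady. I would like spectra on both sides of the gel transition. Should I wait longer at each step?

Try cooling to about the pure lipid's melting point. An embedded protein can act like ten degrees of warming, so your extra ten probably put gelation out of reach.

Estimate the midpoint with P ≈ s(T − Tm) + ΔP. For 10 nm DMPC discs at 25–35 °C, take s as 60 bar/°C, Tm as 25 °C and the protein's contribution ΔP as 600–650 bar. Cooling from 35 to 25 °C then brings the midpoint from about 1250 to 600 bar while preserving a fluid start.

Those values come from just one system, and your offset could even be negative. Measure it by comparing loaded and empty discs, collecting proton spectra every 100 bar after 15 minutes' equilibration. Look for an S-shaped fall in chain intensity that moves to higher pressure on warming and is absent with a low-melting unsaturated analog.

Use the loaded curve to assign phases and to interpret any methyl broadening or second peaks. Even past the transition, simulations suggest that your protein keeps about two shells of disordered lipid.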